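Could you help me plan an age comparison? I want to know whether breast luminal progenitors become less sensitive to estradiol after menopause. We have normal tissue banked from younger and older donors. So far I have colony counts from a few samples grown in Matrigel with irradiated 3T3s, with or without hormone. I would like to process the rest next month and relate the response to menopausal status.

Simply comparing fold changes could miss an age difference, because fibroblasts elevate baseline progenitor frequency and can hide most of a twofold estradiol response. Instead, treat 50,000 progenitors alone per 96-well gel, where they should persist, and compare estradiol-to-vehicle colony frequency ratios. Experience varies between laboratories, so first try both formats at matched density in each age group. Read PGR, GREB1, H19 and ESR1 together at 24 hours, optionally adding treatment day seven. Expect PGR to rise, but never exclude donors solely for flat PGR and TFF1.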